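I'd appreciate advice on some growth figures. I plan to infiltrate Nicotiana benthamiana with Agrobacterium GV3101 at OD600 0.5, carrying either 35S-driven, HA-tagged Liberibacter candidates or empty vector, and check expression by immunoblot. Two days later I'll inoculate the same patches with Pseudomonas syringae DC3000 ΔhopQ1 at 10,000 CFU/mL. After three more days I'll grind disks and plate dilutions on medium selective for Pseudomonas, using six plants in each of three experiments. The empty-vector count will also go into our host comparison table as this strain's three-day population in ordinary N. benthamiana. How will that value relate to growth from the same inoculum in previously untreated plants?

Let's follow the Pseudomonas from syringe to colony. At 10,000 CFU/mL, we deliver very roughly 100 cells per square centimetre of leaf. Previously infiltrated tissue may take up liquid a little differently, but that should shift the starting number only modestly, and day-zero disks will show it.

Next we ask where those cells land. Without HopQ1, this strain escapes Roq1 recognition and grows well in untreated N. benthamiana. Our patches, though, have spent two days with a few hundred million Agrobacterium per mL of infiltrate. The plant perceives those bacteria and mounts basal defences, with or without an insert. A sparse Pseudomonas inoculum normally uses its effectors to suppress immunity as it develops, but here it meets established defences that impede both effector delivery and multiplication. Losing just one doubling a day would leave us eightfold lower at harvest, and that is quite plausible. This is where most of our missing cells go: they are never produced.

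Then we grind and plate. Some bacteria stay in the debris, probably in similar proportions for both kinds of leaf. Agrobacterium could inflate the count if selection relied on rifampicin alone, since both strains resist it, but medium that really excludes GV3101 removes that concern.

So we should expect the empty-vector count to be substantially below growth in untreated plants, as a rough estimate by tenfold or more, with the size depending on plant age and conditions. It remains the right control for the candidates, which share the Agrobacterium exposure, although any increase they cause may reflect relief of that induced resistance. For the host table, we should inoculate separate, previously untreated plants of the same age alongside, using the same suspension, and enter their three-day count. A buffer-infiltrated group would separate the effect of infiltration from that of Agrobacterium.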